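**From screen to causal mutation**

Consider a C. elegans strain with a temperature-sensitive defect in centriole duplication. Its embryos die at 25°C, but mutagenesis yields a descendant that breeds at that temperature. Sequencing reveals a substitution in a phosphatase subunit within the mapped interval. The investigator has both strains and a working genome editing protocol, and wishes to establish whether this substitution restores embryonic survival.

The substitution should be recreated in the unmutagenized parent and tested at slightly milder temperatures as well as at 25°C. The descendant may have survived the screen with help from other variants. Deprived of that help, a true suppressor can leave nearly every embryo dead at 25°C, although its effect is plain half a degree lower.

First cool the parent in 0.5°C steps until survivors appear. No universal offset is known, so this threshold must be measured. Then fix a series running from the threshold to 25°C, and assay parent, isolate and independent edited lines together at each step. Include the isolate with the substitution reverted, and wild type carrying it to reveal any cost. Divide hatched embryos by embryos laid for each mother, and compare within temperatures.

Rescue restricted to the cooler plates identifies a partial suppressor, while loss of rescue on reversion shows that the isolate needs it. Rejection is justified only when reversion has no effect and the recreated allele fails even near the threshold.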